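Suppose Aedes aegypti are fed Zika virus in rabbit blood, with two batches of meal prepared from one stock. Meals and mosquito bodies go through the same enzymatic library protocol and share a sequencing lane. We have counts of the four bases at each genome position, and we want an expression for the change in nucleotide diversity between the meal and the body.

At a consensus G site, let f be the true U frequency and e the shared error rate. Blood may also oxidize guanine, which templates adenine and reads as U, adding a batch-dependent fraction d before fragmentation. The observed frequency is q ≈ f + e + d.

Diversity is approximately 1 − Σp² over allele frequencies p, giving 2q(1 − q), or about 2q for rare alleles. If bodies lack the damage, then

π(meal) − π(body) ≈ 2[f(meal) − f(body)] + 2d.

Thus e cancels, while d masquerades as lost diversity. Because d enters only G>U, the other substitutions expose it. At matched depth and in genome orientation, calculate all twelve X>Y rates as Y bases at consensus X sites over total depth there. Compare both batches with the bodies. Scattered, rare G>U enriched only in meals suggests d > 0.

In that case, use an unaffected batch or the stock. Otherwise, exclude G>U in the affected frequency range everywhere, flagging it as uncertain. Recalculate π with and without G>U. The mechanism is inferred from limited evidence, so leave comparable spectra uncorrected.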